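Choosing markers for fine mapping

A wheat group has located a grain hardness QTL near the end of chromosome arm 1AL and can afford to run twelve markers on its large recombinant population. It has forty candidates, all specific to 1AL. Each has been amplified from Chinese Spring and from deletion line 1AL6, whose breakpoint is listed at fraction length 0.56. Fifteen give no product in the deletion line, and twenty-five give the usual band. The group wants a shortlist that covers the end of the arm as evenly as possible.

Scores like these combine two different observations. A cytologist establishes the breakpoint by measuring the shortened chromosome, whereas PCR reports whether a sequence exists anywhere in the genome. The two agree only if the missing segment has left the plant entirely. Line 1AL6 (4511-18) retains some markers from the distal 0.61–1.00 bin, so discarding the twenty-five positives could remove the markers closest to the QTL. Replicates and aneuploid controls would not expose the error, because the bands are real and the arm assignment is correct.

The shortlist should be built as follows.

1. With the arm confirmed, score all forty candidates on 1AL1 (0.17) and 1AL3 (0.61). Include several known distal markers at different positions, since a single control might be one that 1AL6 does lack.
2. Arrange the lines by breakpoint and check that losses are nested. Anything missing from a longer arm must be missing from every shorter one.
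3. If a line repeatedly violates this order for several markers, abandon its breakpoint as a boundary and look up its other aberrations.
4. Assign bins from the consistent lines. A product in both 1AL1 and 1AL3 means centromere–0.17, a product in 1AL3 alone means 0.17–0.61, and a product in neither means 0.61–1.00.
5. Check for broad agreement with linkage or syntenic order, and use that order to space the twelve markers within the distal bin.

Until the other lines are scored, the fifteen negatives can be treated as distal, although they should not be assumed to form a continuous block. The twenty-five positives remain candidates, labelled "1AL, bin unresolved".

The evidence about 1AL6 is limited. Translocation to another chromosome is an unconfirmed explanation, and neither the error rate nor the behaviour of other seed lots is established. Step 2 tests the stock actually in hand.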